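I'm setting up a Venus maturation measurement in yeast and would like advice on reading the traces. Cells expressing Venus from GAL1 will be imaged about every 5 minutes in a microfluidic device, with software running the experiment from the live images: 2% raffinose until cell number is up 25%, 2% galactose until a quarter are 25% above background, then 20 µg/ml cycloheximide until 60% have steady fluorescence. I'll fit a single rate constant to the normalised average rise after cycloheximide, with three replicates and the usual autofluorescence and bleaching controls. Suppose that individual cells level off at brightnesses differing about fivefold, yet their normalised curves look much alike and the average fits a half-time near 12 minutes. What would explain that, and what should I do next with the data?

Your software's triggers do make induction and recording times depend on the cells. For first-order maturation, however, induction history only sets how much dark Venus is present when translation stops, leaving the rate unchanged. Stopping when 60% are steady could trim slow tails, but that would need a substantially slower subpopulation, and your similar normalised curves argue against one.

Cycloheximide takes time to arrive and act, so residual synthesis could lengthen the rise. At 20 µg/ml with ordinary microfluidic exchange, I'd expect a delay of roughly a minute or two, mainly affecting the first interval. The device and sugars could also influence oxygen supply or cytosolic pH, both of which matter to Venus. Still, perfused cells with a continuous carbon supply are unlikely to become hypoxic or acidify enough to shape these curves.

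The likeliest explanation is that cells made different amounts of Venus, as expected early in GAL1 induction, but mature it at the same rate. Go ahead and fit the post-cycloheximide rise with a free starting value and plateau. A 12-minute half-time corresponds to about 0.058 per minute. Check that single-cell rates show no trend with brightness and that dropping the first frame changes little, then report the half-time across your three replicates with the growth temperature.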